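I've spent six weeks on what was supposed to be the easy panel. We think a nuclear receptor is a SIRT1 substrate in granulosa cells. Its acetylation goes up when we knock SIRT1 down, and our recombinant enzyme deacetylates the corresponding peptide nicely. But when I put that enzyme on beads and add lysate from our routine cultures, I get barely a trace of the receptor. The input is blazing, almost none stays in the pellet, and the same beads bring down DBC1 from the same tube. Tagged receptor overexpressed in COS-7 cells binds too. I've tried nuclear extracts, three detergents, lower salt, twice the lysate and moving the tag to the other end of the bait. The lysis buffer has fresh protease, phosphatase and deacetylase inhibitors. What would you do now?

I'd repeat the pull-down with deacetylation blocked in the living cells before harvest. My best bet is that endogenous SIRT1 keeps the receptor mostly deacetylated in routine cultures, leaving little substrate for your bait however strong the input looks. Enzymes often bind substrate more tightly than product, and inhibitors in the lysis buffer only preserve what was there at harvest. DBC1 doesn't need to be a substrate to bind, and overexpression in COS-7 could supply more acetylated receptor or simply drive weak binding.

Compare vehicle-treated cells, your SIRT1 knockdown cells and cells given 10 mM nicotinamide for 24 hours, adjusting the exposure if viability or receptor levels fall. Nicotinamide inhibits sirtuins broadly, so for a more SIRT1-selective treatment use 5 to 10 µM EX-527 for six hours. Adding 0.5 µM trichostatin A for the last six hours covers other deacetylases. Rinse well and bind for two hours at 4°C without added NAD+, which would allow turnover and release. Keep washes brief and include tag-only beads. From each lysate, also immunoprecipitate the receptor and blot for acetyl-lysine. If recovery relative to each lysate's own input rises with acetylation while DBC1 stays similar, you have both your explanation and a better panel.

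The next possibility is ligand state, which changes receptor conformation, chaperone binding and often acetylation itself. Add a pair of dishes given agonist for an hour, with and without the inhibitors, to the same experiment. For an orphan receptor, use the relevant stimulus, such as FSH or forskolin. Better binding without more acetylation would point towards conformation or partner exchange.

Less likely, something in granulosa extract competes for the receptor. Mix your COS-7 lysate with granulosa lysate or buffer and see whether the tagged receptor still binds. If granulosa lysate blocks it, try partially purifying the endogenous receptor before binding.

If none of that helps, crosslink intact cells with 1 mM DSP for 30 minutes and try one endogenous co-IP, then stop optimising. Real substrates often bind too briefly to pull down. Showing NAD+-dependent deacetylation of the full-length receptor isolated from knockdown cells, with inactive SIRT1 H363Y as a control, would support your claim more directly anyway.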